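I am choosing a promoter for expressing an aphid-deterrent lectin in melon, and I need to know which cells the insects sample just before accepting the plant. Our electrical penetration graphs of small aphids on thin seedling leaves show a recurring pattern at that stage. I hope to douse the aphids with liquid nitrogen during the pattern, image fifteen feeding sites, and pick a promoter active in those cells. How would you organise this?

Your promoter choice depends on seeing stylet tips in their cells, and dousing an aphid tends to wash it off, stylets and all. Mount the leaf and wire on one rotatable support, let the insect take hold, and turn it to hang beneath the blade. When your pattern appears, keep recording and pour onto the bare top surface.

Only a third to a half of these leaves will keep their stylets, so schedule at least 30 to 45 freezes, with extras for dissection. The shielding benefit has never been quantified in this procedure, so check your yield early.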